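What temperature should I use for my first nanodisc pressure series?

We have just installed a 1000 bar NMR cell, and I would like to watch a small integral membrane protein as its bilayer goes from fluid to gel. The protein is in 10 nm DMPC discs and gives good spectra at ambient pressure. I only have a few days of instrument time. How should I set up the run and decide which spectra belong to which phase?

Most people would look up DMPC, choose 35 °C to ensure a fluid start, and expect gelation around 600 bar. That works for empty discs, but yours would probably still be mostly fluid at the cell's limit.

A single small protein can delay gelation by roughly 600–650 bar, so it already supplies the equivalent of 10 °C of warming. Only about four lipid shells fit around it. According to simulations, the inner pair remain disordered to accommodate its surface, and ordering farther out is delayed.

First, predict the midpoint with P ≈ s(T − Tm) + ΔP. Take 60 bar/°C for the slope s, 25 °C for the protein-free melting point Tm, and 600–650 bar for the protein's contribution ΔP.

Second, put that midpoint near the center of your range. **For your cell, start at about 25 °C.** The loaded discs should begin fluid and reach their midpoint around 600 bar.

Third, run 1D proton spectra on loaded and empty discs, pausing for 15 minutes at each 100 bar step. Plot acyl-chain intensity and compare the sigmoidal inflections to get your own offset. Persistently strong signals with no inflection call for cooling, while signals that are weak from the outset call for warming.

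Fourth, make sure it is gelation. The inflection should move to higher pressure in a warmer run and be missing in discs made with a low-melting unsaturated analog. Gradual fading alone does not show it.

Fifth, label your spectra from the loaded sample's curve. Past the transition, say that the outer lipids have gelled and those beside the protein are probably fluid-like. Your spectra average over the shells, so that detail relies on simulations without a scaffold.

Finally, read the protein peaks against the same curve. Lipid-facing methyls may broaden, and buried ones may gain a slowly exchanging partner, so search for transferred intensity before blaming relaxation.

These figures reflect just one protein, lipid and disc size at 25–35 °C. Your offset could have another size or sign, which is why the third step matters.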